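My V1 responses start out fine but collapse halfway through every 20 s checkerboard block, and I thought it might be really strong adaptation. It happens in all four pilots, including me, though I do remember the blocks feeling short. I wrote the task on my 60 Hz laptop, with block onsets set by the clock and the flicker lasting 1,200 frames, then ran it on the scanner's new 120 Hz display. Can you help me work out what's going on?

Your flicker is almost certainly stopping halfway. At 120 Hz, 1,200 frames last 10 s instead of 20 s, while the clock keeps the onsets on schedule. That explains both the collapse and the blocks feeling short.

1. Confirm it by timing one block on the scanner display or checking your frame logs.
2. Set duration and reversal timing in seconds, converting to frames from the measured refresh rate. If reversals were also counted in frames, your pilots saw double the intended flicker frequency.
3. Remodel the pilots with 10 s blocks and correspondingly longer rests. They should fit well and remain useful for localising V1.

Then run one corrected pilot. A modest sag after the initial peak is normal, but the response should last throughout the block.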